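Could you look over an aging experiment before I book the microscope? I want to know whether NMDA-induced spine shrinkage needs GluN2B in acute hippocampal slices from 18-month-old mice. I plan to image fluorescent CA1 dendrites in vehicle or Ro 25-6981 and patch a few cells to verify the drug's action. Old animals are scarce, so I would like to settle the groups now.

Add a conantokin-G group before committing those animals. In slices from mice about 25–35 days old, shrinkage after bath NMDA requires GluN2B but survives a dose of Ro 25-6981 that cuts current in half. The structural signal there needs no ion flow, so patching can confirm drug action without showing that this signal is blocked. Conantokin-G, a competitor at the subunit's glutamate site, prevents most of that shrinkage.

This pattern isn't established at 18 months, which is why you should compare the inhibitors directly. Divide each animal's slices among vehicle, 30 µM Ro 25-6981 and 2 µM conantokin-G, rotating their order. Give 40 minutes of pretreatment before recording and leave the drugs on. Try the juvenile induction of 20 µM NMDA for 3 minutes, measuring identified spines at baseline and for an hour afterward, and check that controls shrink.

If both drugs suppress shrinkage equally, you can continue with Ro 25-6981. If only conantokin-G does, report that the result depends on the inhibitor and use conantokin-G for your remaining mice.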